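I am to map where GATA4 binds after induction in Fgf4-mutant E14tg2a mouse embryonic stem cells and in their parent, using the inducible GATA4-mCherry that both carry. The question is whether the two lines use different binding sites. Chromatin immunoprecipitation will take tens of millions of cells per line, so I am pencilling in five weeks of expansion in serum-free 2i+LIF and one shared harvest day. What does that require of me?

My chromatin will come from cells accumulated over many passages, so yield depends on sustained growth. Experience at the bench is that these mutants grow much more slowly in long-term serum-free 2i+LIF, for unknown reasons. The parent's timetable could leave me without enough material.

I'll include 10% fetal bovine serum from thawing, a workable choice even if it isn't established as the best. Lingering serum effects could confuse the binding comparison, so the parental controls get identical exposure. I'll take both off serum together, at least one day before induction.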